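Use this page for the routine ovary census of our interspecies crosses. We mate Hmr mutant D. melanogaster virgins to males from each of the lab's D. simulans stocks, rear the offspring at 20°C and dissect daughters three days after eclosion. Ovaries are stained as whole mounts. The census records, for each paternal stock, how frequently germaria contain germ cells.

Most fly workers would reach for DSHB rat monoclonal anti-Vasa, but here it can make populated germaria appear vacant. It detects the melanogaster protein only, and in these hybrids the detectable Vasa is all simulans until after stage 3.

1. **Use an antibody proven on both parents' germaria.** This choice determines whether the census is valid. Begin with a rabbit polyclonal at 1:500, fixing for 30 minutes in 3.7% formaldehyde.
2. Set exposure on hybrid germaria, because settings suited to bright controls can hide them.
3. Add the monoclonal as a co-stain for each stock, since the delay is documented only qualitatively in one cross. Log the proportion of polyclonal-positive germaria that it fails to label.
4. Check blanks with Traffic jam and alpha-spectrin. The first marks somatic cells and the second exposes spectrosomes and fusomes, so neither depends on Vasa.
5. Enter occupied germaria over total scored, plus the antibody and how ovaries were chosen. Real depletion is often severe, and skipping undeveloped ovaries changes what the figure represents.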